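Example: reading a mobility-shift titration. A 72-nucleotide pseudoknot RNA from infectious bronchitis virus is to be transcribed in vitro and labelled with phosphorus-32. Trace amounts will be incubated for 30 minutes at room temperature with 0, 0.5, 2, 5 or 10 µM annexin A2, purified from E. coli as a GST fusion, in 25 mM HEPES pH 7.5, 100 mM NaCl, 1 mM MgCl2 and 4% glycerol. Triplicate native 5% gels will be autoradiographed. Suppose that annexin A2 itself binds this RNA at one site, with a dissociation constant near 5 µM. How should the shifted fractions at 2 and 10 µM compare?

Because the labelled RNA is present in trace amounts, binding removes a negligible share of the protein, and free protein is effectively equal to the amount added. For one site at equilibrium, the fraction bound is then [P]/(Kd + [P]). Thirty minutes should be ample for an interaction this weak to equilibrate.

With as much as 10 µM fusion protein present, one might ask whether GST contributes a shift of its own. To alter the comparison, it would need an affinity for this RNA in the tens of micromolar or tighter. GST is a slightly acidic protein with no RNA-binding domain, carries little or slightly negative net charge at pH 7.5, and is routinely used as a non-binding control in such assays. The 100 mM NaCl further weakens incidental electrostatic contacts. The tag will make the complex migrate more slowly, but it should add no appreciable binding.

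At 2 µM, the fraction bound is 2/(5 + 2), or 0.29. At 10 µM, it is 10/(5 + 10), or 0.67. These concentrations lie on either side of the half-saturation point, so the response is already less than proportional to the added protein. Each fraction is measured as shifted signal divided by total signal in that lane, averaged across the three gels.

About 29% of the RNA should be shifted at 2 µM and about 67% at 10 µM, a roughly 2.3-fold increase for five times as much protein.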